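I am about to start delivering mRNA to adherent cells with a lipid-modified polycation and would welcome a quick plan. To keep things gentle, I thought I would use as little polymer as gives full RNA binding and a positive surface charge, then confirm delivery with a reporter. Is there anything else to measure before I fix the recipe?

Measure size and viability too, because less polymer can be harsher. In adherent lung cancer lines, low-ratio C14-PEI forms micron-sized aggregates that pass your binding and charge tests, yet harm cells more and express far more brightly than with double the polymer. For your carrier, compare the minimum binding ratio with twice and four times that at constant RNA, sizing in buffer and medium. If the minimum is larger and more toxic, increase polymer before acidifying the mixture, which costs C14-PEI more expression. Keep the lowest dispersed, tolerated ratio that delivers enough.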